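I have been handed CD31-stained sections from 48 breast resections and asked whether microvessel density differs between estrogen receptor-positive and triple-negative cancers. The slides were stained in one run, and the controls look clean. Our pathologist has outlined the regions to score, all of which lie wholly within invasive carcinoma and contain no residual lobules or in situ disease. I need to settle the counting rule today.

Normal breast lobular capillaries often stain for CD36 without detectable CD31 or von Willebrand factor, whereas carcinoma vessels are mostly CD31-positive and CD36-negative. If I had a normal baseline, CD31 could selectively undercount it, and I would count validated vessels carrying either marker. Laboratories disagree about that pattern, so anyone scoring lobules should check it with a double stain.

My regions, though, contain only invasive carcinoma, so those capillaries enter neither group. CD31 suits this job. I will count CD31-positive vessels per square millimeter as usual and compare the subtypes.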